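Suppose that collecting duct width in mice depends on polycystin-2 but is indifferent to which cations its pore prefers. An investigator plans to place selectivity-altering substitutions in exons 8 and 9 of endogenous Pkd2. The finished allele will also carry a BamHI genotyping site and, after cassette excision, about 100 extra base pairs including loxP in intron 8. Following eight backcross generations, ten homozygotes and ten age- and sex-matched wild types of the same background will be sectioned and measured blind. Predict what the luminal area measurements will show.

Knock-in targeting with cassette excision was developed for ordinary multi-exon mouse genes. It relies on the native promoter remaining in control, on the intron tolerating a small insertion, and on the edited exons still splicing normally. Pkd2 is a conventional gene of this kind, and exons 8 and 9 lie far downstream of its promoter.

The main concern is that the engineering could lower expression, since duct width depends on polycystin-2 and a weak allele could widen ducts regardless of selectivity. The usual cause of such alleles, however, is a retained selection cassette, with its own promoter, polyadenylation signal and cryptic splice sites. Here the cassette is removed. About 100 residual base pairs and a restriction site are normally harmless when placed clear of splice signals. The loss would also need to be large: mice with only one working Pkd2 copy have largely normal kidneys, with at most mild or sporadic changes. General dilation would probably require expression to fall by roughly half or more, which is unlikely from this footprint.

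A second possibility is that the substitutions disrupt folding or conduction as well as selectivity. Pore mutations can do this, but changing cation preference does not itself imply losing the channel, and nothing given points to such a defect. Linked donor DNA will also persist around Pkd2 after eight backcrosses, but the unlinked genome will be over 99% recipient, and there is no particular reason to expect a duct-width variant in that interval.

Under the stated supposition, the homozygotes should retain the polycystin-2 function that sets duct width. Their luminal areas should overlap those of the wild types, with a ratio of means near one, no significant genotype effect and no systematic dilation or cysts.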